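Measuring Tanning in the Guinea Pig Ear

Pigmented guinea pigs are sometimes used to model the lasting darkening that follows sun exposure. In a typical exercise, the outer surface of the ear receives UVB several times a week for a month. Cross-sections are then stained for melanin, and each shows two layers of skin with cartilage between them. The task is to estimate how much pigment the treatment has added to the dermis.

Most people begin by dividing the outer dermal value by the inner one, since both share an animal and a slide. This assumes that the inner side stayed unchanged. In C57BL/6J mice, repeated UVB on one face can push dermal melanin on the other below normal while the combined amount barely moves, which inflates the ratio. That evidence comes from one laboratory and may not extend to guinea pigs, so test the assumption as follows.

1. Keep matched, sham-irradiated animals, and stain and threshold their sections with the rest.
2. Outline dermis and epidermis separately on both sides of the cartilage.
3. Measure melanin-positive area per millimeter of ear length, and average within each animal.
4. Divide the treated dermal mean by the sham mean for the outer side, the inner side and their sum, giving confidence intervals. Treat the epidermis likewise.

Examine the inner side first. If it has dropped to four-fifths of normal, even a baseline-adjusted ratio between sides is 25% too high. Conclude that the dermis gained pigment overall only if the sum rises.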